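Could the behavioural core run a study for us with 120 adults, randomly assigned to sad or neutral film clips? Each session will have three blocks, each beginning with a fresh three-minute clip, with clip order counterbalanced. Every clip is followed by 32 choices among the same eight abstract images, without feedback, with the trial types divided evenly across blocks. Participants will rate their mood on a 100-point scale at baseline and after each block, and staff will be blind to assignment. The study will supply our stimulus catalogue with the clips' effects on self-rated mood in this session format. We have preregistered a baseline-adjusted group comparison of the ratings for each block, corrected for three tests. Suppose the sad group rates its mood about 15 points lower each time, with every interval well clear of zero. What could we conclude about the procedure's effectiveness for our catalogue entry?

Film-induced sadness often fades within minutes, especially once people turn to another task, so a single clip might not carry a whole session. Your format renews the induction before each block, however, and takes the rating after the 32 choices. A difference at that point has already survived the task, and finding it three times shows that repetition has not worn the effect away. You would not know its size immediately after each clip, but the entry does not need that.

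The choices are unlikely to create the difference themselves. Both groups see the same images and balanced trial types, and without feedback neither can have its mood lowered by losing more often. Boredom may pull everyone's ratings down, which the neutral group accounts for. Random assignment and baseline adjustment deal with starting mood, blinding limits staff influence, and intervals well clear of zero in preregistered, corrected comparisons make chance a poor explanation.

Participants can of course tell that a film is meant to be sad, and some may shade their answers accordingly. That would matter if you were claiming a physiological change or an effect of emotion on decisions. Your catalogue records effects on self-rated mood, which is exactly what you measure. Similarly, sadness from one block may carry into the next, so the later differences cannot be credited to a single clip in isolation. Carryover is part of the session format you are describing, and counterbalancing keeps any one clip from being tied to a particular position.

With that result, I would confidently conclude that the procedure works for its stated purpose, and I would run the study as designed. The entry can say that, in adults like those sampled, a fresh three-minute sad clip before each of three 32-choice blocks lowered self-rated mood at the end of every block by about 15 points on a 100-point scale, relative to neutral clips. Give the three estimates with their intervals so that users can see the precision.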